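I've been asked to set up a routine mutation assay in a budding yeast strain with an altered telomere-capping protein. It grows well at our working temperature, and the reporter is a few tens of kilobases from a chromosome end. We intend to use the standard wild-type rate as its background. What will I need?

The reporter's distance from the end catches my eye. Poor capping can expose mutation-prone single-stranded DNA that far in, even when cells grow well, so the borrowed background could be severalfold too low. I can't assume one reach for every allele, arm and temperature. I need wild type with the reporter at the same position, grown at our temperature, and at least twelve colonies per strain to compare median rates. If ours is higher, I'll try just beyond 90 kb first and settle on a site where the rates match.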